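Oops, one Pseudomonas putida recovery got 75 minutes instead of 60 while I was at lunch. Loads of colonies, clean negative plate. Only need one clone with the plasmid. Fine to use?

Yes, it's fine to use. An extra 15 minutes is well within the normal recovery range for P. putida, and lots of colonies with a clean negative plate is just what you want. At most, a few more colonies will be siblings, which doesn't matter when you only need one.

Pick a well-isolated colony, plus a spare or two, and restreak on selective agar overnight at 30 °C. Confirm the plasmid by colony PCR as usual, then make a glycerol stock.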